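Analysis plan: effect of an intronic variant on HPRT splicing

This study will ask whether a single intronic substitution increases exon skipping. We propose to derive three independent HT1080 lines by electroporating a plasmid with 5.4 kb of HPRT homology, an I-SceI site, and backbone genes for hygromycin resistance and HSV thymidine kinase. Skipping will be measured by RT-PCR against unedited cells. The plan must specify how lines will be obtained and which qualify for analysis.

The splicing comparison depends on recovering rare targeted clones, so the donor will enter the cells intact and be cleaved there. Digesting it beforehand lowers resistant colony yield about threefold in this system and may deliver no targeted lines. Each 0.8 mL electroporation will combine 10 micrograms of circular donor with 12.6 micrograms of a nuclear-localized I-SceI expression plasmid.

Because substitutions near the break often disappear, the site belongs roughly 0.5 to 1.2 kb away. We will use 0.55 kb, expecting about one targeted clone in four to retain the variant. At roughly one targeted clone per thousand resistant colonies, three edited lines require about 12,000 colonies on average. We will budget twice that across separate electroporations.

Candidates must show both junctions by PCR, loss of the unmodified locus and the variant by sequencing. Targeting inserts the entire plasmid and duplicates the homology, which could itself disturb splicing, so ganciclovir counterselection will follow. Only a minority of survivors both shed the backbone and retain the edit. We will genotype them again and measure skipping only in lines meeting both conditions.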